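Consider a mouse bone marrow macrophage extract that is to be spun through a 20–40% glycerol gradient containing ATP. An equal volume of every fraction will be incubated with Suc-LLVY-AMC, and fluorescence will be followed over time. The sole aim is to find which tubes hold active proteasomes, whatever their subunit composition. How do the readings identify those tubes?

Sedimentation concentrates proteasomes in certain fractions, and cleavage releases fluorescent AMC. Each tube's activity is therefore proportional to its initial fluorescence slope minus the blank's slope.

That rate sums over different particles, so trouble arises when it is used to infer composition. PA28 loss leaves it almost intact, while LMP7 loss has different effects in different labs. Establishing either protein's presence takes blots and your own knockout controls.

Locating activity requires no such inference. Plot the corrected slope against fraction number, verify that a proteasome inhibitor suppresses the peaks, and collect those tubes.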